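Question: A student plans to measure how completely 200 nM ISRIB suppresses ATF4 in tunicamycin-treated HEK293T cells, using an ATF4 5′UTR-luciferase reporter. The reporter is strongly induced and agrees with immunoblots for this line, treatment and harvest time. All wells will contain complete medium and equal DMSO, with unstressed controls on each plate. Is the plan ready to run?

Model answer: Solvent effects are the obvious concern, but DMSO is matched throughout.

A subtler issue is that one molecule is being measured on behalf of another. This can mislead when an assay leaves the conditions in which it was verified. During cysteine/methionine starvation, for example, ISRIB silences this reporter while some induced ATF4 remains, probably in part because the reporter's response is small. Luciferase then exaggerates the block.

That error requires a change of conditions between validation and use, and here there is none. The cells are fed, the stress and timing are those of the validation, and the signal has ample range. The student should run the plan as written, and report inhibition as the fall produced by ISRIB divided by the rise produced by tunicamycin.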